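Dear student,

A model held to a wrong assumption rarely complains. It spends whatever freedom it has left on hiding the error.

Consider software that sorts a worm's movements into roaming and dwelling. Tell it that variation is Gaussian, and a single wild measurement becomes overwhelming evidence of a new state. Unable to blame noise, it blames the worm, reporting rapid changes during steady behaviour. Allowing heavier tails helps restore the long bouts. Now consider your own proposal.

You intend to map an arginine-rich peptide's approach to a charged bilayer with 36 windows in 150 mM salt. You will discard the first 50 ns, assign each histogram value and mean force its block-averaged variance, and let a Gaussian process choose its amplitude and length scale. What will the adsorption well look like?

You have likewise told a fit in advance how much disagreement to tolerate, so anything beyond that must be explained as signal. Your variances stand where the Gaussian tails stood, and imperfections in the kernel supply the excess. Where the tracker adds switches, your fit can shorten its length scale. One broad well may then emerge as several, tempting you to describe stages of adsorption that aren't there.

Your repair differs from the tracker's, since what needs freeing is the size of the noise. It must cover model mismatch as well as sampling error, which even perfect block averaging cannot ensure. Learn one variance for the histogram values and another for the forces, together with the two kernel parameters. Use priors that allow noise well beyond your block estimates, sample all four parameters, and read the well from the profile averaged over those draws.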